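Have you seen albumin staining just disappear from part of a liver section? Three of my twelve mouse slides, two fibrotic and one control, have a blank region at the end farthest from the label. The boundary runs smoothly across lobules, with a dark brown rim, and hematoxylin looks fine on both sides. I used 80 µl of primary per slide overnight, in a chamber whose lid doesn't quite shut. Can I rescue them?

That pattern is typical of a section drying during the primary incubation, and a rescue is worth trying. As a small drop evaporates and retreats, it leaves tissue uncovered and concentrates antibody at its edge, giving the brown rim. A smooth boundary that ignores lobules, in both groups, argues strongly against biology. Since it's always the same end, the tray may also slope, or the drop may never have reached that far. Incomplete dewaxing is unlikely with even hematoxylin.

If you have spare sections, restain those, because dried tissue often stains unevenly afterward. Otherwise, photograph the slides, soak off the coverslips in xylene (assuming resin mountant), and rehydrate through graded ethanols. Repeat your usual retrieval, peroxidase block and protein block, then apply primary and detection as before. Try the control slide first, since a second retrieval can lift tissue.

The existing DAB won't come off, so the rim will stay and the stained region will darken. That makes rescued slides suitable for seeing where albumin is, but not for comparing intensity. You could instead skip restaining and score only the well-stained region, well clear of the rim, provided it resembles the unaffected slides and you sample all twelve the same way. Check the other nine for fainter edge gradients too.

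For the next run, circle each section with a hydrophobic pen and use 150 to 200 µl, or enough to form a dome over all the tissue. If antibody is scarce, keep the 80 µl and spread it under a piece of Parafilm. Replace the chamber with a snap-lid food box lined with wet paper towels, raise the slides on a rack, and check that it sits level on the fridge shelf at 4°C. Drain and load one slide at a time, and confirm in the morning that each is still covered. Include a fresh section from one of the good blocks so you can compare the two runs.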